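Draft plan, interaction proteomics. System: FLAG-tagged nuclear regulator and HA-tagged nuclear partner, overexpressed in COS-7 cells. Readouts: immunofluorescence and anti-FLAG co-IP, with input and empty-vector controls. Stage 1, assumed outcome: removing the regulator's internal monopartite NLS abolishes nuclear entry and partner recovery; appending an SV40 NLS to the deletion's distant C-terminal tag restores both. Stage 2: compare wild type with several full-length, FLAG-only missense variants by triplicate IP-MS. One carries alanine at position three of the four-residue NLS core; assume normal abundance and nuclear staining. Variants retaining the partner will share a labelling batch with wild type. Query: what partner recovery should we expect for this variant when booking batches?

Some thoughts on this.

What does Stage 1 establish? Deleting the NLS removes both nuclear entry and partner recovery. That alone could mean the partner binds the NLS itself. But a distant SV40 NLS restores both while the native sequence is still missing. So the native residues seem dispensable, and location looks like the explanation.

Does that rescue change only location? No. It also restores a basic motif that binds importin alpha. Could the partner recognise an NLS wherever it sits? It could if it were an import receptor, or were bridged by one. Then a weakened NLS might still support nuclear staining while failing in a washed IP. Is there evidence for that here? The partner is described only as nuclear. But must it be an import receptor to recognise a short basic motif? No. It could associate through the native motif and accept the similar SV40 sequence instead, even on a distant tag. Stage 1 would look exactly the same, so it does not establish an import-only role.

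Does the variant have that possible substitute? No, it carries only FLAG. Does its nuclear staining reassure me? It shows that importin tolerates alanine at position three, as expected, since importin relies mainly on positions one, two and four. The partner may need the very residue that importin ignores. Recovery could therefore fall despite normal abundance and location.

How much of this is established? It has been observed experimentally that such nuclear point mutants can lose most or all association even when an added NLS rescues the deletion. The evidence is thin, so I cannot give odds, and substitution by SV40 is an untested explanation.

What should be booked? Do not put this variant in the wild-type batch yet, because it may well recover little or no partner. First run a small anti-FLAG co-IP and HA blot of the variant, with no added NLS, beside wild type and the deletion. Assign its batch from that result, and until then record the motif's binding role as unresolved.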